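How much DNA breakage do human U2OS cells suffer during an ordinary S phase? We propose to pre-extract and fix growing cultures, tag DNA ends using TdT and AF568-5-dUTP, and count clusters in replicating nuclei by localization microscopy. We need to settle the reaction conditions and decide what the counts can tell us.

Write the untreated count as U = S + B, spontaneous-break signals plus background. Briefer or dNTP-richer reactions reportedly lower counts, but U cannot show which term fell.

Adding camptothecin gives D = S + B + I, where I is induced signal. If the baseline holds steady, D − U = I. Maximizing this difference therefore rewards response to damage, whereas maximizing U may reward background.

Start from 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, and compare variants at identical thresholds. Keep the largest D − U with low no-TdT counts, and report U as a baseline rather than a number of spontaneous breaks.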